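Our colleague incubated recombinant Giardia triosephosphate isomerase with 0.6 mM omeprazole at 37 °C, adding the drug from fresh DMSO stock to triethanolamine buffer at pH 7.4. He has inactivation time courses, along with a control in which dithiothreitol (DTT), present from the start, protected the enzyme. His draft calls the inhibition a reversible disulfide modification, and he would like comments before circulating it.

The drug went from DMSO to pH 7.4 without ever encountering acid. The disulfide he describes is expected of acid-activated omeprazole. Under his conditions, this enzyme can acquire adducts that DTT cannot remove, probably because cysteine forms a thioether at benzimidazole C2. His control cannot distinguish the two, since DTT added at the start quenches the drug before it reacts with protein.

He should instead add 5 mM DTT to separate aliquots when about 75%, 50% and 20% of activity remains, keeping one reaction free of DTT. Only an upward turn demonstrates reversal. He should expect plateaus, and a plateau at the earliest addition would argue against slowly accumulating damage.

Next, he should compare thiols before and after 15 minutes of reduction, using Ellman's reagent in SDS on centrifuged, desalted, requantified protein. If the missing thiols stay missing, the draft should say "DTT-resistant modification." The C2 linkage rests on indirect evidence and should be presented as a proposal. Repeating the reduction in denaturant would check for a buried disulfide.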